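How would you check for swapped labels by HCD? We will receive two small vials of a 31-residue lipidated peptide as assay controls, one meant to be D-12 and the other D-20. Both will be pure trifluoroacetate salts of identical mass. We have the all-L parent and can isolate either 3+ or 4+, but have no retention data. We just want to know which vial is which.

An identity check is useful only if the alternatives give different outputs. Where they share a composition, a setting can confirm every expected component and still be unable to tell them apart. Choosing by completeness of the data won't protect you.

Both of your vials will give the right fragment masses, so everything rests on intensities, and those depend on the precursor. Although 3+ sounds attractive for its less mobile protons, it can give a full ladder with no sign of the site. You might then accept swapped labels because nothing looked wrong.

Use 4+, which exposes central D-residues in a peptide like yours. The evidence is narrow and the reason unknown, but both your positions fall in the responsive region. Take about twenty spectra per vial and parent at 20% normalised collision energy, and convert intensities to shares of the matched total. Look for significant gains over the parent in doubly charged y ions, from cleavage one or two bonds beyond the D-residue. D-12 should peak near y19 or y18, and D-20 near y11 or y10. Assign a vial only on such a gain.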